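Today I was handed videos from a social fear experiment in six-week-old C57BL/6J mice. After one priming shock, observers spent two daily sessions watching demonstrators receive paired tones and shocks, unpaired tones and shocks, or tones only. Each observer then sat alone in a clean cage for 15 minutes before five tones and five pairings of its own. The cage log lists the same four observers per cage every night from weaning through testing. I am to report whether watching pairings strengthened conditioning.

The time spent alone deserves a moment's thought. C57BL/6J observers acquire fear less well when they live singly from a day before observation and between sessions. Had that happened here, I might underestimate what watching can do.

The log, however, puts them with familiar cagemates every night, including the one between observations. A 15-minute hold is an ordinary part of the procedure, so I can do the standard analysis.

I will score the videos blind to condition. For each trial, I will divide seconds immobile by seconds scored and multiply by 100, using all 30 seconds of a lone tone and the 28 seconds before the shock in a pairing. Trials 1–6 give me socially acquired fear, because the first paired shock arrives after trial 6 is scored. Trials 7–10 give me direct acquisition.

Then I will compare the paired group with the tone-only group, accounting for shared cages and looking for a ceiling. The unpaired group will show how much freezing follows from witnessing distress alone. I will report those differences as they stand.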